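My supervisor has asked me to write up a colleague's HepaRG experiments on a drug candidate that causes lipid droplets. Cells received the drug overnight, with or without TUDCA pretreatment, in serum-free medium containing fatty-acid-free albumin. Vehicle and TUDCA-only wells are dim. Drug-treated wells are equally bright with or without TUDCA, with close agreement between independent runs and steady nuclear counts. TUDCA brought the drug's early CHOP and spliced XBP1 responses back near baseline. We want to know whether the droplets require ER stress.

A hurried write-up could wrongly call this result inconclusive, on the grounds that steatosis assays sometimes hide TUDCA rescue. That concern belongs to cultures given a heavy palmitate load, where much of the lipid accumulates without the stressor and a chaperone can lose its visible effect. For such cultures, I would request lower palmitate concentrations with matching fatty-acid-only wells.

These cells were in serum-free medium with fatty-acid-free albumin, so no such load was present. The dim vehicle wells already supply the right baseline, and the drug accounts for the increase above it. Titrating palmitate would answer a different question.

I will make the ordinary comparison of lipid per cell between drug and drug plus TUDCA, treating independent runs as the replicates. I will give the difference with its confidence interval so readers can see how large a rescue remains plausible. The early transcripts show that TUDCA worked, and the counts argue against cell loss.

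My conclusion will be that suppressing the measured stress response did not reduce the droplets, which argues against ER stress dependence under these conditions.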